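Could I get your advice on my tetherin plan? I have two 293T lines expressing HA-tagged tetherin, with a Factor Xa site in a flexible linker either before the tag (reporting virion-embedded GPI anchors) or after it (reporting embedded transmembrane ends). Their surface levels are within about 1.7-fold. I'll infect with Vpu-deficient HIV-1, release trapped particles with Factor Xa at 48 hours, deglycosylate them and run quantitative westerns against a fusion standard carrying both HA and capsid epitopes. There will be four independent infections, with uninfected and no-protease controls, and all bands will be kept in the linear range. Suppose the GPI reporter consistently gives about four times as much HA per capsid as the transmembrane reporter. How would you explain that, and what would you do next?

Each orientation is counted with a different protein, so I first wonder whether the constructs themselves could differ by fourfold. Expression is the obvious route, but if incorporation scales roughly with surface level, even the full 1.7-fold difference in the unfavourable direction leaves about 2.4-fold. Unequal cleavage should mainly change how many particles come off, since a particle leaves only once its tethers are cut, and you normalise to capsid. Both proteins have the same anchors and tag, and deglycosylation and linear-range blotting make detection comparable. That leaves little reason to blame the constructs.

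So I would read this as a real preference for putting the GPI anchor into the virion, in roughly 80% of tethers, with the transmembrane end staying in the cell. The cytoplasmic tail's links to cellular proteins could hold that end back, or the GPI anchor could favour the budding membrane's lipids.

Next, I would convert your ratios to dimers per virion, assuming roughly 2,500 capsid molecules each, then truncate the tail in both reporters and see whether the preference shrinks.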